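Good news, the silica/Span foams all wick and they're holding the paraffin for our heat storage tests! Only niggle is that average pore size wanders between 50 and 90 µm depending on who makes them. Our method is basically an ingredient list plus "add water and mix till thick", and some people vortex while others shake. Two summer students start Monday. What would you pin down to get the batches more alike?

I'd pin down the mixing first, because your pores are templated by the water droplets, and vortexing and shaking break those up differently. Choose one vortexer and replace "till thick" with a fixed speed and time. Specify the tube and batch size too, since fill level changes the shear.

Next comes water addition. For a 10 mL batch in a 50 mL tube, try 0.5 mL portions with 20 seconds at full speed after each, then a final 60 seconds. Better still, watch whoever makes your favorite foam and write down their timings. If the emulsion stops circulating as it thickens, switch everyone to an overhead stirrer at about 500 rpm.

Then fix how the silica is dispersed, for example ten minutes of bath sonication in the oil phase before adding initiator. Weigh the Span, which pipettes badly, stick to the same ingredient lots, and set the cure temperature and the delay before curing.

Have each student make three batches, then measure at least 100 pores from the middle of each. Averages within roughly 10 to 15% would be good going. If the students differ consistently, watch their technique, and if both scatter, check dispersion and curing delay. A short phone video of a good batch being made will help enormously on Monday.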